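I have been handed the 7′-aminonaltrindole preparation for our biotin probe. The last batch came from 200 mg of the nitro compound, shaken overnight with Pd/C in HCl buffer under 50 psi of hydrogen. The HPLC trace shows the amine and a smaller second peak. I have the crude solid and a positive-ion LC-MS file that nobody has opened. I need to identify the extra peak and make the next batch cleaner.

Most people would suspect over-reduction, search for +2 Da and shorten the run. That could miss a monochlorinated amine, which can form in HCl despite the reducing conditions, probably by substitution on the phenol ring. My target is m/z 430.21, so I will first look 34 Da higher for 464.17 and 466.17, at about 3:1, eluting together but apart from the target. Evidence for this side reaction is thin, so my file must decide. If the pair is there, I will repeat the hydrogenation on the free base, replacing HCl with acetic acid.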